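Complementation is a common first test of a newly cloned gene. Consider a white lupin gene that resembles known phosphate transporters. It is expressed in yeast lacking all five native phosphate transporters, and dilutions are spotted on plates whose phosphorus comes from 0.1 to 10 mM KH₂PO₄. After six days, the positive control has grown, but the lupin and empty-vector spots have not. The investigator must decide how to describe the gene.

Blank spots cannot distinguish an inactive protein from one too slow to support growth unaided. Before reporting a negative, repeat the phosphate range, including zero, on paired plates with and without 1 mM glycerol-3-phosphate. This organic phosphorus source, also used at 1 mM for preculture, maintains basal growth that a weak transporter may improve. Read supplemented plates at about three days and unsupplemented plates for up to six. Growth beyond the neighboring empty vector suggests weak activity if the margin depends on inorganic phosphate. Experience covers few proteins, so verify with radiolabeled uptake.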